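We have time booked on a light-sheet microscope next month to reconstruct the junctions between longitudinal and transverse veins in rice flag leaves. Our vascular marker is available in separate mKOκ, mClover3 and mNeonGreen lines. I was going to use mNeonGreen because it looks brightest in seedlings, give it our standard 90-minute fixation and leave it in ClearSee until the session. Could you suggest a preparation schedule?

Use the mKOκ line. Signal lost during clearing is lost to any microscope, and mNeonGreen survives inadequately even after scraping or overnight fixation. Your 90 minutes suits mKOκ, as it does tdTomato and mTurquoise2. Use 4% formaldehyde under vacuum throughout, venting and reapplying five times initially, then every 15 minutes. If you bring mClover3 as a backup, scrape its adaxial face beforehand and double the fixation to three hours. Allow up to four weeks for clearing. This advice has only qualitative support, so compare a cleared piece with live tissue before your session.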